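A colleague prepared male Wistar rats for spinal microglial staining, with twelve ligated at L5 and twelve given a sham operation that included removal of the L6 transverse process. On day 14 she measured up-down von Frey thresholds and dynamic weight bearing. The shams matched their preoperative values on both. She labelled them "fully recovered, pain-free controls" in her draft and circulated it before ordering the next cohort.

Up-down data arise from stepping between filaments near threshold and recording only whether the paw withdraws. Exaggerated reactions to painful forces go unrecorded, and weight bearing does not probe them either. Her shams could therefore still be hyperalgesic. Reports of this are inconsistent across labs, so she should write "surgical controls" for now and check directly.

The next cohort needs age-matched naive rats, for both behaviour and tissue. Before surgery and on day 14, she should test both hind paws with five applications per filament, ascending from 0.008 to 100 g. Scores from 0 to 4 denote no response, slight contraction, withdrawal, moving away, and licking or biting.

She should calculate the area under max(mean score − 1.2, 0), from the force that scored 1.2 preoperatively to 100 g, and subtract the preoperative area from the final one. Recovery requires a confidence interval for the operated-side sham-naive difference that excludes a meaningful excess, judged against naive retest variation. With twelve per group, a nonsignificant difference alone would prove little.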